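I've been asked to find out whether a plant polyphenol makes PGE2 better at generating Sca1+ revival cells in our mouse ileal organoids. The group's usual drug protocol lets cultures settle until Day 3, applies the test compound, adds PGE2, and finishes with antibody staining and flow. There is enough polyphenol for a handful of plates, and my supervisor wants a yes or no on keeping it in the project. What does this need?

These organoids can respond to PGE2 at an age when a real enhancer no longer enhances. Melatonin is the known case, working as a Day 1 pretreatment and failing on Day 3. Our usual protocol could therefore hand me a good control and a wrong "no."

One untested idea is that melatonin merely prolongs an early burst of YAP activity. I won't schedule by YAP staining, though. I need to measure enhancement directly.

I'll spend the polyphenol on Day 1 pretreatment in three independent cultures. Each gets vehicle, polyphenol, 500 nM PGE2, and the combination, plus 500 µM melatonin with and without PGE2. All wells must be the same age. PGE2 is stronger in young cultures, so comparing against our older controls could make an inert compound look useful.

From the Sca1+ percentages I'll calculate combination minus polyphenol minus PGE2 plus vehicle. A consistently positive value means yes. If only melatonin enhances, I'll report no for this dose on Day 1. If melatonin fails too, I'll troubleshoot before giving an answer.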